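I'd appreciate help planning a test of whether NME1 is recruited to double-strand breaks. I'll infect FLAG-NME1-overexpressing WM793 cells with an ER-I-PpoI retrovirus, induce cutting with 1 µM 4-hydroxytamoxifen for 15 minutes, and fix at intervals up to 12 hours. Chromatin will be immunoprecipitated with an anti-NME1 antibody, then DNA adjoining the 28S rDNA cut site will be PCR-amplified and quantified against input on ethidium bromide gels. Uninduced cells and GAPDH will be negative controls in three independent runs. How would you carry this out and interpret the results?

Tamoxifen sends ER-I-PpoI into the nucleus, where it cuts a defined site in the 28S repeats, and crosslinking captures proteins on the adjoining DNA. Recruitment therefore appears as greater recovery of that DNA after induction.

Could the antibody mislead you? Ordinary off-target binding is shared by uninduced cells. A false rise would need a cross-reacting protein that itself moves to breaks and rivals the overexpressed NME1, which is unlikely with an NME1-selective antibody. Epitope masking would weaken a signal without creating one.

Go ahead as planned. Fix in 1% formaldehyde for 10 minutes at about 0, 0.5, 1, 2, 4, 8 and 12 hours, quench with glycine, and shear to 200–500 bp. Save input and include an IgG precipitation. Keep both primers on one side of the cut, use cycle numbers within the linear range, and confirm cutting with a pair spanning the site.

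A reproducible rise in input-normalised 28S signal over uninduced cells, with GAPDH flat, supports NME1 recruitment to these breaks and gives its approximate timing.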